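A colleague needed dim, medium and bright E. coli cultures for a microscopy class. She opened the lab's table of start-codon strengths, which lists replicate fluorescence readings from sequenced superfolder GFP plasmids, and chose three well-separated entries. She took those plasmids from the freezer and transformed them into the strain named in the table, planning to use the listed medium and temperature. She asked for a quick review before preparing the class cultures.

Choosing codons from a reporter table is the usual shortcut, and it fails when the values are carried over to a different gene. Strengths can then shift severalfold and change rank, even with identical upstream DNA, probably because the new coding sequence alters mRNA folding or supplies other starts nearby. In that situation, the right course is to randomize the target gene's own start codon and screen for the output required.

Here, however, she is using the very plasmids on which the table was measured. The coding sequence is unchanged, nothing has been fused to its front end, and the host and growth conditions match. The table is already a measurement of her target gene, and fluorescence is the output she wants. A new library would only repeat that work.

Her choice is sound, and she should go ahead. She can grow the three cultures with a nonfluorescent control, set the exposure so that the brightest does not saturate the camera, and use that setting for every slide.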